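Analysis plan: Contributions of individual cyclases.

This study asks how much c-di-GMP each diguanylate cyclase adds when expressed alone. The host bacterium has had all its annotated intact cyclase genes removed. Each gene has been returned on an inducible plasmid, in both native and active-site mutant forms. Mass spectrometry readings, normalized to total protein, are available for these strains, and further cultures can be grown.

Using the mutants as baselines could inflate each contribution, because dead cyclases can drive near-wild-type c-di-GMP below detection. We will therefore rerun the strains beside empty-vector deletion and wild-type controls, matching induction, antibiotics and growth phase. Each net effect will equal the active strain's level minus the empty-vector deletion strain's level, with nondetects treated as upper bounds. If a pool persists, we will express and delete pseudogenes retaining catalytic domains beyond premature stops, since these may still work. Support for both effects is limited and mixed, so each needs checking in this host.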